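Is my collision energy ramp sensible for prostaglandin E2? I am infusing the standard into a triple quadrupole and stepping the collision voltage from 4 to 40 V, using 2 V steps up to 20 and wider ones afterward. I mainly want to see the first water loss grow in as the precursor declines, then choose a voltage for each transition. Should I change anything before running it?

Hastily thinning out your low settings could make you miss the onset you want. That economy makes sense on a Q Exactive HF, where mediator spectra are often unchanged below a normalized collision energy of about 18, so one point covers that stretch. You are setting volts on a triple quadrupole, and that boundary does not carry over. Run the ramp as planned, with replicates at each step. Keep the low points, plot each transition against voltage, and choose the setting at its maximum.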